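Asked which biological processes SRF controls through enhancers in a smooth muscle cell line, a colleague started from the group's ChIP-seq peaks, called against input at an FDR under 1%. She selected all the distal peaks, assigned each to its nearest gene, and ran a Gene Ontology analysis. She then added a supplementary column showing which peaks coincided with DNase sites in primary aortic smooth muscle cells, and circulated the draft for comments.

That supplementary column should decide which peaks enter the analysis. SRF binds accessible DNA, yet a strict FDR can leave a quarter or more of calls in closed chromatin, where they seldom survive independent testing. Most are distal, so selecting for enhancers concentrates them and feeds spurious targets into the ontology test. She should keep a peak only when its strongest 250 bp overlaps a DNase site, then repeat the gene assignment and enrichment. The primary cells are an adequate match. Because supporting evidence is limited, she should also spot-check kept and rejected peaks by ChIP-qPCR.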